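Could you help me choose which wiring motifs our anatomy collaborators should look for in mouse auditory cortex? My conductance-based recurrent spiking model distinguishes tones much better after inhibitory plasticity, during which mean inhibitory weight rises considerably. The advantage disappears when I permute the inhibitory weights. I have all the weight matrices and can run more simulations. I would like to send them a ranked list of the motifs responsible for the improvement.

First establish that the improvement needs motifs at all. Stronger inhibition alone may explain it, and permutation can wreck decoding by taking inhibition away from heavily driven cells.

1. Compute the initial and final balance, g, as inhibitory divided by excitatory strength. Each strength is mean peak conductance, including weights, times decay time times the absolute distance from rest to reversal potential.
2. Draw new networks from your initial weight distribution, multiply their inhibitory weights by g_final/g_initial, and play the same tones with plasticity off.
3. Check that rates, spiking irregularity, correlations and leading principal component variance resemble the trained model's. If they differ, tune g on those statistics.
4. Refit every decoder and calculate (trained − rescaled)/(trained − initial) from held-out accuracies, with intervals across seeds.

If that fraction is near zero, balance suffices, and the prediction to send your collaborators is stronger inhibition relative to excitation. Try more closely spaced tones too, since ceiling accuracy can conceal a wiring benefit. Rank motifs only where the trained model reliably beats random networks with comparable dynamics.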